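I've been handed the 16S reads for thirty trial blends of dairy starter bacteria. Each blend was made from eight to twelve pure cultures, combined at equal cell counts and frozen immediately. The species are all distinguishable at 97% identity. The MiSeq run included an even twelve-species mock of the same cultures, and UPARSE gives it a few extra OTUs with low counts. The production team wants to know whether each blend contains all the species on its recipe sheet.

My first thought is to raise the abundance cutoff until the mock shows twelve OTUs and apply that to the blends. Could that cost me anything real?

It would in raw milk or soil. Natural communities contain many rare members, so a cutoff that an even mock tolerates easily can remove much of their diversity. For those I would start with a mild filter and judge it on the samples too.

But these blends were mixed in equal numbers and frozen before anything could outgrow anything else. Every intended member went in at about a tenth of the cells, much as in the mock. There is no tail of rare species to protect, and the mock shares their extraction and amplification biases.

So I'll go ahead. I'll match the mock's OTUs to the twelve references, choose the lowest within-sample percentage that removes the extras, and confirm that the weakest true member sits well above it. Then I'll apply it to each blend and compare the surviving species with the recipe sheet.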